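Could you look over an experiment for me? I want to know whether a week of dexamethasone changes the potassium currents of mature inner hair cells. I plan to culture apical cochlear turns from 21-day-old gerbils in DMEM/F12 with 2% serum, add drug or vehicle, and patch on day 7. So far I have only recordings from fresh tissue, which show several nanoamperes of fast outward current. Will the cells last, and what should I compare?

They should stay recordable for at least eight days, but your vehicle group will no longer be mature. The millimolar calcium in DMEM/F12 closes most resting transducer channels, removing a depolarising current that maintains the adult state. Expect the fast BK current to disappear by about day 5, and the immature inward rectifier I_K1 to return, reaching about 100 pA by day 8. You would be testing dexamethasone on regressed cells.

Grow both groups with free calcium buffered to an endolymph-like 40 µM, which helps preserve BK current. This takes roughly 2.2 mM HEDTA, but check the amount for your medium.

On day 7, step from −84 mV to about −25 mV and read BK current at 0.7–1 ms. Subtract that from the current at 160 ms to obtain the slow delayed rectifier. Look for I_K1 with hyperpolarising steps from −64 mV.

Compare drug with same-day vehicle, and both with your fresh recordings. These timings rest on few cells, so confirm them in a vehicle-only pilot.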